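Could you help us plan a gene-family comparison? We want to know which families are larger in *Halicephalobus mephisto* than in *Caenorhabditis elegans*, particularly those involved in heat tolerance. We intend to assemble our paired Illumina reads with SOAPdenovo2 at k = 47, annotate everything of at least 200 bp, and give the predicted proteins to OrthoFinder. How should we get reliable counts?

Settle the assembly before counting. At that setting, this worm's assembly shatters and gains about half its length, largely in sub-kilobase fragments, while losing real sequence. Counts can then include false duplicates and false absences, and a size filter removes further genes.

Build Platanus assemblies with several k-mer steps between 2 and 30. For each, compare total length at 200 bp and 1 kb cutoffs, then compare read-mapped SNPs per base with GenomeScope's raw-read heterozygosity. Replace any assembly showing both steep shrinkage and low heterozygosity, and annotate a contiguous one that passes.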